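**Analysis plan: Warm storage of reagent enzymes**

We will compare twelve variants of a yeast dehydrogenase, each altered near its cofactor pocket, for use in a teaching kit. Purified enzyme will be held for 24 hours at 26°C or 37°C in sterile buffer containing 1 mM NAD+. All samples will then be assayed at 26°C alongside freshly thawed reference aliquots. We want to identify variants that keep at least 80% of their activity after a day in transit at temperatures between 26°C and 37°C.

The usual analysis treats the hottest condition as the worst case, which can fail when heat also triggers something protective. In living yeast, a few lipid-pocket mutants stop growing at 35°C but recover at 37°C, possibly because the cells make more of the ligand. Growth screens of such proteins need an intermediate temperature.

Our samples contain purified enzyme with a set dose of cofactor, and no cells are present to supply more on warming. We will therefore use 37°C as the worst case and keep the two-temperature design.

For each sample, we will measure the initial rate from absorbance at 340 nm and subtract the enzyme-free blank. Percent retention will equal 100 times the stored sample's rate divided by its reference rate. We will report the mean and 95% confidence interval from three independent preparations at each temperature, with wild type included in every run.

A variant will pass if its lower confidence limit at 37°C is at least 80%. The 26°C samples will show how much activity is lost under mild storage. Conclusions will apply to this buffer and duration.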